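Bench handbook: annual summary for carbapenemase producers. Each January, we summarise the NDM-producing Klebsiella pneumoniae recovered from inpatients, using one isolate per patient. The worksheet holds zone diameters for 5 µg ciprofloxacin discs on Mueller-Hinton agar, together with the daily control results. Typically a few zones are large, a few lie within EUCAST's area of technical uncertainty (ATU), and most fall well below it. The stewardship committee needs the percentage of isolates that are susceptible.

1. Accept zones below the ATU as resistant, provided the run passed quality control. Small zones from NDM producers need confirmation when the drug is cefiderocol, whose uptake depends on iron availability and whose discs can falsely indicate resistance even below the ATU. This worksheet is for ciprofloxacin, which does not rely on iron transport, so the usual reading applies.

2. Check that the control results, including Escherichia coli ATCC 25922, were in range on each test day. Repeat the isolates from any failed run, because deteriorated discs or unsuitable agar can shift every zone.

3. Verify that the records show standard conditions: a 0.5 McFarland suspension and incubation in air at 35 ± 1°C for 18 ± 2 hours. The breakpoints are calibrated to those conditions, and a heavy inoculum makes zones smaller.

4. Assign categories from the current EUCAST table for Enterobacterales, and record its version. Breakpoints are revised from time to time, which can change a rate without any change in the bacteria.

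5. Handle zones within the ATU under the routine policy, for example by determining a minimum inhibitory concentration with an ordinary validated method. The disc cannot reliably assign a category in this narrow band. There is no need for iron-depleted broth or for retesting all the smaller zones.

6. Divide the number of susceptible isolates by all isolates tested and multiply by 100. Show the category "susceptible, increased exposure" separately, because it implies different dosing. State the method and the number tested, and flag totals under 30 as imprecise.

7. Release the summary to the committee. A low percentage is plausible, since NDM-producing Klebsiella commonly carry fluoroquinolone resistance mechanisms as well. If resistance has risen sharply, inform infection control so that they can look for transmission.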